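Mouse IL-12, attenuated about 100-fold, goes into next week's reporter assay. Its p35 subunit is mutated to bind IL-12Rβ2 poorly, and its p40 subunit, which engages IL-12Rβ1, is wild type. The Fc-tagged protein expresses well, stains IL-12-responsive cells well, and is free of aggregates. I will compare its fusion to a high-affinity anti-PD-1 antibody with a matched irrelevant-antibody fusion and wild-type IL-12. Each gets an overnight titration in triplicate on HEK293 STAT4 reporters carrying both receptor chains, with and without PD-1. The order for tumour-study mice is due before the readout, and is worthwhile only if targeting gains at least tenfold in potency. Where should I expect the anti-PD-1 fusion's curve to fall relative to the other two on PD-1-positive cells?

Good expression, clean staining and the absence of aggregates make misfolding an unlikely explanation for the attenuation. Fusion to an antibody could hinder the cytokine, but the matched irrelevant fusion shares that penalty, so it should not distort the comparison much.

The harder question is whether PD-1 binding supplies what the mutation removed. IL-12 must be captured from solution and then bring both receptor chains together. Wild-type p40 still binds IL-12Rβ1, and the good staining suggests that capture remains effective. The hundredfold loss therefore probably arises afterwards, when cytokine already held at the membrane fails to recruit IL-12Rβ2. Antibody targeting rescues a weakened cytokine most effectively when it replaces lost capture. Here it adds a second anchor to a molecule that already has one, while leaving the defective p35 contact unchanged. Each IL-12Rβ1-bound molecule is then little more likely to signal than before.

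PD-1 could still help by loading IL-12Rβ1 at lower doses, particularly if it is abundant and the antibody binds much more tightly than p40. Against that, engineered reporters usually carry plentiful receptor, and overnight incubation lets the untargeted protein accumulate signal from partial occupancy. Tethering must also permit a productive geometry. Some gain is plausible, but there is a real risk that it will be small. Assay noise is a lesser concern, since full triplicate titrations should readily distinguish a tenfold shift from a twofold one, and the PD-1-negative cells will show whether it depends on the target.

On PD-1-positive cells, expect the anti-PD-1 curve to lie close to the irrelevant fusion, perhaps a few-fold to its left, and well to the right of wild-type IL-12, possibly with a lower plateau. Missing the tenfold threshold is more likely than meeting it, although confidence is only moderate without affinities and receptor densities. Hold the mouse order until the reporter curves are available, even if that delays the tumour study.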